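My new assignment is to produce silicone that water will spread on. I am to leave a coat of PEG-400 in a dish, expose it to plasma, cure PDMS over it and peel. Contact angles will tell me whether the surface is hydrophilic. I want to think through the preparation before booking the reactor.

That "coat" has no stated thickness. If I drain briefly and leave more than about 50 μm, I'll get an unfinished skin and water-repellent silicone. I need an hour of vacuum draining, with the dish slanted and facing down, to reach 30 μm at most. I can verify that by dividing the PEG mass by floor area and 1.123 g/cm³. Floor support and removal of gas or water are both unproven explanations, and I needn't choose between them. I'll book the vacuum hour first, followed by argon, about 200 nm of ethylene plasma polymer and argon again.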